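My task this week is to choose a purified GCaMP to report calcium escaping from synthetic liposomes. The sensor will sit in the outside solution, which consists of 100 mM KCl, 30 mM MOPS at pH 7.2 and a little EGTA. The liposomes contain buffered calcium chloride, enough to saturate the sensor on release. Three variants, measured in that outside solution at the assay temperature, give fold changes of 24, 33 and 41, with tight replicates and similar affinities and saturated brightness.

Dismissing these fold changes as inflated would be a mistake, and it would cost me a needless round of titrations. That worry belongs to cases where magnesium-free measurements are used to predict behavior in cells. Cytosol holds around 0.5–1 mM free Mg²⁺, and millimolar magnesium can lift a GCaMP's calcium-free signal severalfold without lifting its maximum. Because the lift differs even between point mutants, a ranking made without magnesium can mislead there.

My sensor will never meet cytosol. Neither the outside solution nor the liposome contents include magnesium, and the variants were characterized in the very solution where they will work. The measured baselines are therefore the ones that apply.

I will rank by saturated fluorescence divided by calcium-free fluorescence, as usual, and choose the variant at 41. Its lead exceeds the replicate scatter, and it gives up nothing in affinity or brightness. Each plate will include intact liposomes for the baseline and a calcium-saturated well for the maximum, and I can start setting up today.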